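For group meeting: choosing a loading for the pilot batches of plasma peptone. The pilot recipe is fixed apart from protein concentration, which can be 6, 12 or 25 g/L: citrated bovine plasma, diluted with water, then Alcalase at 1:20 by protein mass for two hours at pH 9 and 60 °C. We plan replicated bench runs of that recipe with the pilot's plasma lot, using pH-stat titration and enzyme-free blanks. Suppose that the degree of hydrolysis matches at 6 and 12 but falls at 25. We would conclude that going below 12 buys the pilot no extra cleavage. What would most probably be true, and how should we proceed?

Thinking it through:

Diluting plasma with water changes more than protein concentration. Citrate, salts and the plasma's protease inhibitors all fall with it, and so does the Alcalase concentration, because the dose is tied to protein. Citrate binds the calcium that helps stabilise the enzyme at 60 °C, so the drop at 25 g/L could reflect faster inactivation. Inhibition by plasma proteins or released peptides, or heat aggregation, could also contribute. The experiment would not tell these apart.

Does that undermine your conclusion? It would if you were claiming substrate inhibition, or transferring the result to purified protein or a different anticoagulant. But the pilot uses the same lot, diluent and enzyme ratio, so everything that changes with loading on the bench will change with it there. Even if the match at 6 and 12 comes from opposing effects cancelling, they should cancel in the pilot too.

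Next I would ask whether the measurement could manufacture the match. Carbon dioxide uptake at pH 9 consumes base and would weigh most heavily on the dilute runs, but enzyme-free blanks at each loading account for that, along with most drift from heating the plasma. Differences in buffering matter little when pH is held constant. At this pH and temperature, newly released amino groups are almost entirely deprotonated, so base consumption should track cleavage similarly across the loadings. Replication will show how small a difference you can exclude.

The most probable reading is therefore the straightforward one, and I am fairly confident in it: under this recipe, dilution from 12 to 6 g/L gives no useful increase in the fraction of bonds cleaved, while 25 g/L sacrifices some. Go ahead with the bench runs as planned and, if they come out as you describe, run the pilot at 12 g/L. Choosing 6 would only double the liquid you must heat and remove per kilogram of peptone.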